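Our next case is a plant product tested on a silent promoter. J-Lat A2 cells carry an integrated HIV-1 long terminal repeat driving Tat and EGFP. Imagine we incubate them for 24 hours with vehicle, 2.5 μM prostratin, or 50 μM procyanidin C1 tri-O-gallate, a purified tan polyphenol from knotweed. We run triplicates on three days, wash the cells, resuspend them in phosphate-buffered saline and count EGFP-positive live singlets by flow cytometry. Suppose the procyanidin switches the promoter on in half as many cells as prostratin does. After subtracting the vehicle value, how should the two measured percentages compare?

Because the compound is tan, we might wonder whether its own fluorescence could pass for EGFP. To add false positives, it would have to stay with the cells through washing and emit strongly in green under 488 nm light. Procyanidins absorb mainly near 280 nm, however, and the tan colour reflects only weak visible absorption. Tat feedback also makes activated cells far brighter than silent ones, so a slight background shift would carry few cells across the gate, and we have already excluded dead cells and doublets. We are therefore counting real reporter expression. After subtracting vehicle, we should find the procyanidin percentage to be about half the prostratin percentage.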